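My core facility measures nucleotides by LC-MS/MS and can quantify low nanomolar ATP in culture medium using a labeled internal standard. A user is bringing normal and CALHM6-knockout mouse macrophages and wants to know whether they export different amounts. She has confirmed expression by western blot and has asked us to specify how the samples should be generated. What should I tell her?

Have her stimulate the cells for three hours with ATP breakdown inhibited the whole time. That means adding 1 mM ARL 67156, 100 ng/ml LPS and 50 µg/ml poly(I:C) simultaneously to medium with normal calcium, incubating at 37°C, and submitting that unchanged medium. Request inhibitor-only samples too, so you can compare baseline-corrected release between genotypes.

She may suggest a short EDTA treatment because it works for CALHM1. However, even plentiful CALHM6 gives no detectable response, probably because it is held inside cells until recruited. Switching to a mass spectrometer doesn't change that biology.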